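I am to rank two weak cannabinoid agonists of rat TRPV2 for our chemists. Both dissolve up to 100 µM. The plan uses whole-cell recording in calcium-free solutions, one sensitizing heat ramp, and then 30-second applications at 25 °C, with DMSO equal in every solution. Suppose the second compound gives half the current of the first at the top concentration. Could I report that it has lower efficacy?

Solvent is the usual suspect, but matched DMSO cannot explain a difference between the compounds. I am less comfortable that a timer decides when each response is read. Whenever a process is still under way at the moment of measurement, the reading mixes how far it will go with how fast it gets there.

Cannabinoid currents through this channel can still be climbing after minutes at 25 °C, even in sensitized cells, for reasons unknown. Both of my readings could therefore be low, and the slower compound would lose more. The chemists might abandon a molecule that eventually opens the channel just as well. That is only a suspicion for this pair, which their time courses should settle.

Sensitization can enlarge the response and still leave it too slow, so I need warm recording too. Using one cell per coverslip, I will hold at −70 mV without agonist and ramp once to about 60 °C at 5 °C/s. Then I will keep the perfusate at 42 °C, below the heat threshold, take a baseline to subtract, and apply 10, 30, 60 and 100 µM, waiting for each plateau. I will compare maximal currents only if both curves also flatten across the highest concentrations.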